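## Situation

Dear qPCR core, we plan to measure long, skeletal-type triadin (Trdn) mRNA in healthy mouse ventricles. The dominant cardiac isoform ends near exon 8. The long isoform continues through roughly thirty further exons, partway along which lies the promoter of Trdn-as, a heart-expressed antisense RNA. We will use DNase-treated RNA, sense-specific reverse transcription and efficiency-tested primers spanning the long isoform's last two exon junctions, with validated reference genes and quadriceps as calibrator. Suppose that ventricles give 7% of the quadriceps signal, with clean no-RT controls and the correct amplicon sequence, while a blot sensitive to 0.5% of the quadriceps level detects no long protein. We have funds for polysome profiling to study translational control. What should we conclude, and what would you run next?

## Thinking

Message at 7% and protein below 0.5% leaves a gap of at least fourteenfold, which looks like translational repression or rapid protein turnover. Before choosing between them, I want to be sure the RNA being counted could encode the long protein.

Genomic DNA is ruled out by the DNase, junction primers and clean no-RT controls. Could I be amplifying Trdn-as itself? The reverse transcription is sense-specific, and the product has the sense splice junctions. Besides, an antisense RNA starting partway along would travel back towards exon 8, away from the amplicon. So I accept that this is spliced, sense RNA containing the last exons.

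But where does it begin? There is a promoter active in heart between the cardiac isoform's end and the primers, and I know that many mammalian promoters fire in both directions. Sense transcription from this one would run through the remaining Trdn exons and could use their normal splice sites and polyadenylation signal. That shortened RNA would pass every stated control, give the exact amplicon and make no long protein, with no repression involved. Divergent transcripts are often unstable, so this is only a possibility, although downstream splice sites could help one persist.

Would polysome profiling distinguish it? A shortened, noncoding RNA would probably sit in the light fractions, just where a repressed full-length message would. With these primers, the experiment could appear to confirm the wrong explanation.

I therefore conclude only that ventricles contain sense RNA carrying the terminal exons. I am sure full-length message has not been demonstrated, and I lean towards an internal start. I would next run cap-dependent 5′ RACE on ventricle and quadriceps, priming in exons just downstream of the antisense promoter, and sequence the products. Since RACE favours short molecules, I would pair it with qPCR across an exon junction straddling that promoter. A cardiac start there, with little RNA crossing it, would explain the missing protein. The polysome money should stay unspent unless RNA continuing from the upstream exons accounts for much of the 7%.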